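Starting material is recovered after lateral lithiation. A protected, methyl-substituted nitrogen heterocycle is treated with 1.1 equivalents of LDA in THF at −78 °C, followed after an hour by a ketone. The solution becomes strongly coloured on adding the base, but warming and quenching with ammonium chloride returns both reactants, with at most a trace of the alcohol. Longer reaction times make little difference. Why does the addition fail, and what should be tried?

Most likely the lithiated heterocycle is deprotonating your ketone, and the quench returns both partners. Alternatively, addition occurs but reverses on warming, particularly with a stabilised anion and a hindered or non-enolisable ketone. Poor lithiation is the third possibility, since a little anion can give a strong colour.

Two small tests separate these. Quench the anion with CD3OD before adding ketone, and check by NMR how much deuterium is incorporated and where. Then repeat the addition, quenching after 15 minutes at −78 °C with acetic acid in THF. If the alcohol appears, reversal was the problem and the cold quench is your fix.

Good methyl deuteration but no alcohol points to enolisation. Transfer the anion into 1.5 equivalents of anhydrous cerium chloride in THF at −78 °C, stir for 30 to 60 minutes, add the ketone and again quench cold. Stir the cerium salt in THF for at least two hours beforehand, or use commercial LaCl3·2LiCl solution, which is easier.

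If deuteration is low, titrate the butyllithium, dry the substrate and try lithiating at −40 °C. Deuterium on the ring or protecting group calls for a different base, such as LiTMP, or different protection.

If your heterocycle is an alkoxymethyl-protected 2-pyridone, check by HMBC where the group sits. The N-isomer's anion may be too stabilised to add despite its colour, so try the O-isomer instead.

Should the ketone still resist, acylate the anion with a Weinreb amide, using two equivalents of base, then add the remaining substituent as an organocerium reagent.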